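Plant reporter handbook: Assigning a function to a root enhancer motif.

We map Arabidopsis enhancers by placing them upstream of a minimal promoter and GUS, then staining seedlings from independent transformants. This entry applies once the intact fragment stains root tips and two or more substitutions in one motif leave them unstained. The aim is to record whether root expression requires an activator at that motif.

1. Compare the substitutions with a deletion spanning the motif's neighborhood. Every substitution might leave a damaged complex that silences the rest. Loss in both designs supports activation, though deletion removes neighbors and can alter spacing.
2. If the deletion still stains, reverse a 50–80 bp surrounding segment in mutant and normal versions. Staining from both suggests local disruption. This test rests on limited animal evidence.
3. Before excluding an activator, particularly if reversal fails, mutate adjacent sites separately and with the substitution. Stronger or recovered staining suggests a repressor that the deletion also removed.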